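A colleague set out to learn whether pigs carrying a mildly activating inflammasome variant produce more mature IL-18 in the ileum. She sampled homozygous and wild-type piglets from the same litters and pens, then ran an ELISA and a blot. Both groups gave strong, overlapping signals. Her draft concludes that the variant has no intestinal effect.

Compare the genotypes in germ-free piglets, alongside colonized littermates, before drawing that conclusion. Resident bacteria induce intestinal IL-18 and can hide a mild variant, and shared pens leave that background intact. Without bacteria, wild-type levels should collapse while variant-driven IL-18 may persist. Test whether the mutant-minus-wild-type gap is larger in germ-free animals, and require a stronger cleaved band. This reasoning comes from limited mouse evidence, so confirm that wild-type levels fall in pigs. Until then, the draft should call the result inconclusive.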